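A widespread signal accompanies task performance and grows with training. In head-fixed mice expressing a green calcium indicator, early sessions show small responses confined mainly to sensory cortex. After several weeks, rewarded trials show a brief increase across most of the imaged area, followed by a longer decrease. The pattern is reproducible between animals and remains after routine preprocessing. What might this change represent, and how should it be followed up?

My best bet is that the increase is neural activity tied to learned movements and arousal, especially licking, and the longer decrease is largely hemodynamic, as extra blood absorbs excitation and emitted light. Both would grow with training, reproduce across mice and survive routine preprocessing. A reward or expectation signal is possible, but needs separating from these.

1. Realign existing trials to stimulus, first lick and reward, and compare them with unrewarded licking bouts. A similar response to licking alone favors movement.
2. Measure the vascular contribution with interleaved 405 nm excitation or green and red reflectance. A dip that follows vessels and shrinks after correction is probably hemodynamic. If you image through intact skull and the mice start running on these trials, part of the brief increase may also be vascular, possibly from vessels constricting, and 405 nm correction can miss it. Trained GFP mice with the same preparation and processing are the strongest control, so check that both phases clearly exceed theirs.
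3. Record face, body and pupil video, then fit a cross-validated regression to see what task variables explain beyond movement. Compare early and late trials with matched licking.
4. Omit reward on about 10% of correct trials and add occasional uncued rewards to separate expectation from consumption.

Also check the raw baseline, since anticipatory activity in the baseline window can create an apparent dip. If a component survives these controls, confirm it with electrophysiology or two-photon imaging before interpreting it as cortical plasticity or suppression.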